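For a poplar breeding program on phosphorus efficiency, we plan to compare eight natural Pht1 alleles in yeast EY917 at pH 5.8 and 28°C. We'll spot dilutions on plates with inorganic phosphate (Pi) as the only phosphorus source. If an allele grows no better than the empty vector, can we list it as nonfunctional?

Not yet. A protein can fail there but outgrow the vector when 1 mM glycerol-3-phosphate (G3P) is added. Eucalyptus EgPT8 is the lone known example, judged by eye on plates, so check your own alleles. Spot them on Pi, Pi plus G3P, and G3P alone, always beside the vector and a known transporter. A Pi-dependent advantage suggests weak transport that needs tracer confirmation, and it doesn't guarantee uptake in trees. List an allele as having no detectable activity only if the controls work and no plate shows an advantage.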